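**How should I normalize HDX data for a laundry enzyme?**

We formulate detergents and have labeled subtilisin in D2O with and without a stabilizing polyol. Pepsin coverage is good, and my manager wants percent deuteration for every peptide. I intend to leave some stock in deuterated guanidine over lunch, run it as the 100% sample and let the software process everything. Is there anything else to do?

A quick analysis could leave holes in your map that you would wrongly blame on pepsin. Subtilisin may digest itself even in 6 M guanidine, plausibly because the last active molecules attack those already unfolded. Changing the quench cannot restore what was cut earlier.

Split your stock. Saturate half with an active-site inhibitor such as PMSF, and verify that activity is gone before adding denaturant. Give the other half solvent alone. Hold both for about three hours at 25 °C in 6 M deuterated guanidine with reductant, at your labeling D2O fraction, then process them normally.

Percent uptake is 100 × (m − m0)/(mFD − m0), using the labeled, undeuterated and fully deuterated centroids, respectively. Read mFD from the treated half wherever self-cleavage threatens a peptide. PMSF modifies the catalytic serine, so that peptide may vanish from its expected mass. Read it from the untreated half if it survives.

This precaution rests on qualitative evidence from a different protease. You will know it applies if peptides containing subtilisin's preferred residues fade relative to your undeuterated map and return with inhibitor.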